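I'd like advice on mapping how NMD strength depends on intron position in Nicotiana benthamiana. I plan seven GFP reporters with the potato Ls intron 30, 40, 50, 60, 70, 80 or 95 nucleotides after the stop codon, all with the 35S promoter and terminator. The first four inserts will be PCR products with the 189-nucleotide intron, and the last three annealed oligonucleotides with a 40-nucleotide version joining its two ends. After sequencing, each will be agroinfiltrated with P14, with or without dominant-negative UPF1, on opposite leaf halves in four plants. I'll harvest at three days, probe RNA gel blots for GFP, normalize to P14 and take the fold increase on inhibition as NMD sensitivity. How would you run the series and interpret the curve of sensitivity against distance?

Your curve depends on every reporter being spliced, because splicing deposits the exon junction complex whose position you are testing. The 189-nucleotide Ls intron should splice well, but the 40-nucleotide version is a serious problem. Efficient splicing in dicots generally needs roughly 70 nucleotides or more, with a suitable branch point and AU-rich interior. Joining the two ends preserves the splice sites but leaves too little room for normal spliceosome assembly. I would expect most or all of that intron to be retained.

This change coincides with the step from 60 to 70 nucleotides, so it would look like a distance effect. Sequencing the plasmids will not reveal it, and a 40-nucleotide difference is easily missed on an RNA blot. Retention also lengthens the 3′ UTR, which might give weak NMD, but is unlikely to replace the effect of a junction complex.

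The inhibitor could also alter splicing, although UPF1 acts mainly afterward and a large effect on the full-length intron is unlikely. More spliced RNA under inhibition would most simply mean that this RNA had been rescued from decay.

As designed, I would expect low sensitivity at 30 and 40, a rise around 50 to 60, and a drop toward baseline at 70, 80 and 95. That apparent optimum would be an artifact of failed splicing. Rebuild the last three with the same 189-nucleotide intron, by PCR or synthesis, keeping the flanking exon bases identical across all seven. Check splicing by RT-PCR across the intron with and without dominant-negative UPF1, including no-RT controls because Agrobacterium DNA mimics unspliced RNA. Add intronless controls at 30 and 95, and keep your half-leaf design and P14 normalization. The corrected curve should rise around 50 nucleotides and then stay high or keep climbing gently. If you use the existing constructs, interpret only 30 through 60 as a distance series.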